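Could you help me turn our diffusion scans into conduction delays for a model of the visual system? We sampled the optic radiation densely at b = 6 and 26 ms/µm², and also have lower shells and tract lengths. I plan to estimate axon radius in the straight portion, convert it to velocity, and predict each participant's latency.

Your delays require axonal radii, so test that first. Calculate radius from both the spherical mean (SM) and spherical variance (SV), the normalized order-zero and order-two harmonic norms. Use r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with gradient factor κ = 7γ²G²δ/(48D₀) and y = √b·SM or b^(3/2)·SV/(2bD∥ − 3), fitting parallel diffusivity D∥ from lower shells.

One axonal compartment demands agreement, which repeatability cannot establish. SV cancels somas, but glial processes can enlarge both radii, usually SM more, shortening your predicted delays. If noise and plausible diffusivities cannot explain a gap, report two effective MR radii and withhold the conversion.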